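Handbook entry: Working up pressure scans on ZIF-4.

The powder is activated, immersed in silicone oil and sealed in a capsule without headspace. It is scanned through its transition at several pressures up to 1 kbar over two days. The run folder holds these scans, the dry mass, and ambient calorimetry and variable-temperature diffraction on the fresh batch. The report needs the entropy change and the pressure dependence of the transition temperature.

Most people would first combine the fresh-batch measurements with the pressure scans, and here that is right. It fails when a pressure gas enters the pores, because hours of exposure can lastingly shift the transition and deactivate much of the powder. Silicone oil stays outside the pores, and ZIF-4 reportedly remains reversible in it up to 4 kbar, well beyond this range.

1. Subtract the baseline and integrate each peak to obtain Q, since the oil and capsule contribute background heat flow.
2. Calculate ΔS(total) = Q/(mT) with the dry powder mass, because the oil takes no part in the framework's transition.
3. Divide by the transforming fraction from the fresh diffraction to obtain ΔS(active), and report both values. Even new batches can contain crystals that never switch.
4. Fit transition temperature against pressure, including the fresh ambient point, since every point describes the same empty framework. Keep heating and cooling separate because of hysteresis.
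5. Check the slope against Δv/ΔS(active) to catch integration errors, and file the report. No exposure series is needed.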